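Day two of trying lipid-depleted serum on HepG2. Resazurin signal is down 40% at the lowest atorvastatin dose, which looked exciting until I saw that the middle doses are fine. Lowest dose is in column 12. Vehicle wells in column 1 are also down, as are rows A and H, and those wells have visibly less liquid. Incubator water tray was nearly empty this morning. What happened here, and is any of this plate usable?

This is almost certainly evaporation from the edge wells, made worse by the nearly dry water tray. Losing water concentrates salts, which stresses the cells, and altered volumes can also distort the resazurin reading. Your vehicle wells dropped without any atorvastatin, so the 40% fall in column 12 is not evidence of a drug effect.

The inner wells, B2 to G11, are usable as a rough pilot if their volumes look normal, though check for a milder dip in the next ring inward. You have lost both the lowest dose and the vehicle control, and normalizing to column 1 would inflate everything else. Unless you have interior vehicle wells, just compare the raw signals across the remaining doses to choose your next range. Topping up now will not undo the stress, so repeat the plate for any reportable numbers.

Refill the tray with warm sterile water and let the humidity recover overnight. Fill all 36 outer wells with 200 µL PBS and seed only the inner 60, at around 5,000 cells in 150 µL. Leave the plate level at room temperature for 20 to 30 minutes so the cells settle evenly. Scatter six vehicle wells across the interior, vary the dose positions between plates, and include cell-free blanks. For the readout, replace the medium with a fixed volume of resazurin mix and incubate for one to three hours. If wells still lose liquid, use a breathable seal or a vented humidified box.

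Healthy cells at the middle doses are plausible, since HepG2 can tolerate low micromolar atorvastatin for two days. Try 0.1 to 100 µM for 72 hours with matched DMSO, running normal and lipid-depleted serum side by side to see whether depletion sensitizes them. Adding 200 µM mevalonate to extra wells at the top two doses will show whether any killing is on target.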